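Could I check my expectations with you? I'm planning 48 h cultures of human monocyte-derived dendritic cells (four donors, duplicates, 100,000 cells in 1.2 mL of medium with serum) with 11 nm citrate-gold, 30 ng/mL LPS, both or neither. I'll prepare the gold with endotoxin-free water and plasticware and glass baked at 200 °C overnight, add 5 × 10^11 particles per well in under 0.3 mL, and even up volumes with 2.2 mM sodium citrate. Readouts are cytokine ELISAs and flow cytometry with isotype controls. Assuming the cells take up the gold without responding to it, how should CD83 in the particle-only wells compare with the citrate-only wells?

I picture myself as an immature dendritic cell, just harvested and settling into a well. Pipetting and replating can nudge me towards maturation, so I may put out a little CD83, but my neighbours in the citrate-only wells have had the same journey.

Then up to a quarter of my surroundings becomes dilute citrate. Could that push me out of my resting state? Osmolality falls by up to roughly a quarter, so I swell and then correct my volume over minutes. About 0.55 mM citrate binds some of my calcium and magnesium. That might shift my baseline slightly, but it would have to kill me or strongly mature me to spoil the comparison. Neither is likely, and the controls get essentially the same exposure.

The gold quickly acquires a serum coat, and I drink it in over hours. There is only roughly 7 µg per well, a modest load. Endotoxin riding along could mature me without any response to the gold itself, but the clean water and baked glass make that unlikely. At 48 hours I should still be alive and immature. During staining, my gold sits in endosomes, too far from surface antibodies to quench them appreciably, although it may raise my side scatter a little.

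So I expect CD83 to be low and essentially the same in particle-only and citrate-only wells within each donor, near or slightly above isotype staining. The LPS wells should show a clear rise, confirming that I could have responded.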